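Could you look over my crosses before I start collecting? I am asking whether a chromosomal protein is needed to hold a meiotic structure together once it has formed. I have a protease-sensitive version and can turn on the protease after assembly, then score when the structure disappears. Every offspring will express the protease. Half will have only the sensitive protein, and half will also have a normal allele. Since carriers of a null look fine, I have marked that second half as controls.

Change the cross to give siblings with the same target genotype but no protease, and make those your baseline. Null carriers build the structure from protein that stays whole. Your heterozygotes will install sensitive subunits and then lose them, which can destabilize the structure despite the normal allele. With cohesin, expect roughly half the full phenotype, so your planned comparison could halve the apparent effect. Score them as a partial-loss group. The evidence is narrow and labs disagree, so check by comparing your heterozygotes with and without protease.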